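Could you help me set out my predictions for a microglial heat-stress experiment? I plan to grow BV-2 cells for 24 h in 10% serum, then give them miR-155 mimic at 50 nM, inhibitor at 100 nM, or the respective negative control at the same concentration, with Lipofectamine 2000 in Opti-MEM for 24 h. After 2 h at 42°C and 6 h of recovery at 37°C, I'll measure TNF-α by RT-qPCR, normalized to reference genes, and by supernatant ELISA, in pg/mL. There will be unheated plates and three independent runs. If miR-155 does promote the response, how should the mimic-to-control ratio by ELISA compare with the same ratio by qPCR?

If miR-155 promotes the response, the mimic should raise TNF-α mRNA, and secreted protein should follow. The assays do differ in that qPCR is normalized to reference genes, whereas pg/mL also depends on cell number, so cell loss during transfection could lower the ELISA reading. However, each oligo has a control with the same RNA dose, Lipofectamine exposure and heating, so general toxicity should largely cancel in the ratio. The mimic itself would have to kill substantially more cells than its control to obscure the result, and there is little reason to expect that at 50 nM.

The fold changes need not match exactly, because qPCR captures the message at 6 h of recovery, while ELISA sums translation and release since the last medium change. Your unheated plates will show how much of the effect is specific to heat.

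Predict that both mimic-to-control ratios will be above 1 and broadly comparable in size, with both inhibitor-to-control ratios below 1.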